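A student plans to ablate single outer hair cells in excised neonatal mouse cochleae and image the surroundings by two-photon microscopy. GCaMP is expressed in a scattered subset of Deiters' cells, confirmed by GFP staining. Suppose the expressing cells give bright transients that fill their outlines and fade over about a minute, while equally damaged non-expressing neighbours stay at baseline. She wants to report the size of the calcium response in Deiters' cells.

**1. What could a hasty reading get wrong in this kind of experiment?**

It could count the tissue's own light as calcium. Under two-photon imaging, excised mouse cochlea can brighten without any indicator, both spontaneously and after ablation. The damage response lasts about as long as averaged GCaMP responses, so a minute-long decay proves nothing. Dim or diffuse signals therefore need comparison with identically damaged indicator-free tissue.

**2. Which observation settles the matter here?**

The bright signal stops at the borders of expressing cells, and their equally damaged neighbours stay flat. Those neighbours share the lesion, the optics and the bath. If the tissue were brightening appreciably by itself, the light would not be confined to cells that contain GCaMP.

**3. How should she measure the response?**

She should outline each expressing cell, average its pre-ablation frames to obtain F0, and calculate (F − F0)/F0 for every frame. She can then summarise the peaks by animal and report them as calcium responses in the usual way.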